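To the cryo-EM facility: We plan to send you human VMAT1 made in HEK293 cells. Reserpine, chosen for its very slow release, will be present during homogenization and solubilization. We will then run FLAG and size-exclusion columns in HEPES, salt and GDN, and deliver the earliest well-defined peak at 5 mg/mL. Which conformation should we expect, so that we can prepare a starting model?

Reply: Any prediction depends on whether an inhibitor offered only in the extract is in the protein when we freeze it. Slow release from working membranes doesn't settle that, because both binding and retention may change once the membranes are broken and dissolved.

Bound VMAT1 would plausibly open toward the cytoplasm, but we suspect that you could get an empty, resting transporter and mistake it for the inhibited state. Its relative VMAT2, prepared this way from yeast, can come out lumen-facing with no reserpine. The explanation is unknown, findings elsewhere are mixed, and your protein and host are different, so this needs a direct test.

Your earliest peak also needs identifying. With VMAT2, a drug-induced shift can come from a captured host complex, so it is no proof of an occupied site or an oligomer. Please run a gel and search mass spectrometry data against all human proteins.

Most importantly, send us two tubes. Leave one as planned, and add 100 µM reserpine to the other after purification, in molar excess, for two hours on ice. Purified VMAT2 can load this way without a proton gradient, which makes it a reasonable starting condition for VMAT1. Prepare an empty, resting-state model, and we will compare the two maps before placing drug in either.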